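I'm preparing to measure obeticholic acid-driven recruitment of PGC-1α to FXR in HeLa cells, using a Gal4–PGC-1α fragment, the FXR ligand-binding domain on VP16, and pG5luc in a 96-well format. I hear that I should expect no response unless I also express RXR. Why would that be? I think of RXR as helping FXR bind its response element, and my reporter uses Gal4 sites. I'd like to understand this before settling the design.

The customary design omits RXR on just that reasoning, but it assumes that DNA binding is all RXR contributes. In your system, obeticholic acid gives no apparent PGC-1α signal without added RXR, and the signal appears when you supply it.

The mechanism is unsettled. Pairing with RXR might strengthen FXR's hold on the ligand or the coactivator. Alternatively, RXR might contact PGC-1α itself and help bridge it to FXR. Your luciferase readings won't separate these possibilities, and asking what FXR binds alone takes purified protein.

The plan is the same under either explanation. Use 50 ng reporter and 5 ng of each hybrid per well, with or without unfused RXR, keeping total DNA equal. For RXR, 5 ng is an opening guess from transactivation work, to be titrated to the lowest effective dose. Put vehicle, obeticholic acid and a weaker agonist on one plate, include empty VP16 plus RXR, and compare both baselines and fold changes. If the gained response requires FXR, hold RXR constant thereafter and call it recruitment in the presence of RXR.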